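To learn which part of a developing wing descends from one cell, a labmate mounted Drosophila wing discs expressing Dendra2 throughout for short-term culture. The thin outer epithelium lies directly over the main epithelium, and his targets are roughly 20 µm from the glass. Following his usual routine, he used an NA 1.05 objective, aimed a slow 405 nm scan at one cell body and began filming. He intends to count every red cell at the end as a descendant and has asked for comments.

Red cells in such a movie have two possible origins: they inherited converted protein, or they were converted at the start. Violet light acts on Dendra2 on its way into and out of the focus, so in stacked epithelia it can create several red founders. His count could therefore include unrelated cells, and a weaker beam would not cure this.

He should switch to primed conversion. Blue light puts Dendra2 into a state lasting milliseconds, from which red light completes the change. The need for both is the likely reason that the reaction stays near the focus. He does not have to alter the microscope.

1. He should change to an objective of about NA 1.30. This is essential, because his present lens would leave a zone about three times as long, comparable to that from violet light.
2. He should keep the shallow mounting. The zone is around 4 µm thick there and roughly doubles by 50 µm.
3. Using a meter at the sample, he should set 473 nm to 2–4 µW and 635 nm to 1–2 mW, near 1:500.
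4. He should select about 2 µs per pixel, because lingering broadens the mark.
5. He should center a circle on the cell body. The usual diameter is 4–5 µm, but it must be smaller if needed to fit inside these narrow cells.
6. He should run both lasers simultaneously for several seconds to a minute, looking with 559 nm light between rounds.
7. If the cell is faint, he should scan longer or repeat after half an hour. Raising the blue would bleach it.
8. Before filming, he should reslice a z-stack and reject any disc with a second red cell.

The quoted widths derive from gels, and the support in living tissue is limited to example zebrafish neurons. Very small cells may not be separable, so he should test selectivity, survival and the minimum useful exposure on spare discs.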